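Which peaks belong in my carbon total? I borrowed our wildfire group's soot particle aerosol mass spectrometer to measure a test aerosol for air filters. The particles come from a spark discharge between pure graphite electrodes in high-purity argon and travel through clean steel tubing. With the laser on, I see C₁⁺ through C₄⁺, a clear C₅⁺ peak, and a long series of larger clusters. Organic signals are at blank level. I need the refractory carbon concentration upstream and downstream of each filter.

A quick result from a script written for smoldering smoke would label your larger clusters as an artifact and throw away real carbon signal. Such a script stops at C₄⁺ for a good reason. When biomass smolders, its abundant organics probably char in the instrument's laser, and the resulting C₅⁺ and larger ions can inflate black carbon about tenfold.

That process needs organic material. You are making particles from graphite in clean argon, and your organic signal matches the blank, so there is essentially nothing to char. The large clusters come from the particles you want to measure.

Use the ordinary full sum. Fit all detectable carbon clusters at high resolution, subtract the particle-free background, and add the signals in nitrate-equivalent mass. Then calculate refractory carbon as ΣCₙ/(RIE × CE), where RIE is relative ionization efficiency and CE is collection efficiency. Calibrate over the same ion range, ideally with mass-selected particles from your own generator. Process both sides of each filter identically, and divide the downstream concentration by the upstream one to obtain mass penetration.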